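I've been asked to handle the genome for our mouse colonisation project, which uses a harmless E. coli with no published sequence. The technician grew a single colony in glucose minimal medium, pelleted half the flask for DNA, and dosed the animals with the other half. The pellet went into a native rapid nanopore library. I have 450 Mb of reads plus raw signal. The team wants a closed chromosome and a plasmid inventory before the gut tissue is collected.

My first question is what DNA could be in this tube. When bacteria are sequenced within mammalian tissue, the reads left after host removal still include host repeats, and those can assemble into false plasmids or snarl the chromosome. That is when I would pick out reads by their Dam methylation. But this pellet came from a single colony in minimal medium and never met a mouse. There is no host DNA to remove, and demanding methylated sites would just penalise short, real reads. An ordinary isolate assembly is the right job.

1. I'll basecall with the high-accuracy model for this flow cell, trim adapters, and look at read lengths and qualities.
2. I'll drop the poorest reads while holding on to good short ones, since small plasmids may be only a couple of kilobases long.
3. I'll work out coverage from everything retained. With a genome near 5 Mb, the starting yield is about 90-fold, and I can take that figure at face value.
4. I'll run a long-read assembler and polish its output. I expect one circular chromosome and a separate circle for each plasmid. If the graph doesn't close, I'll look first at bacterial repeats, such as ribosomal operons and insertion sequences, and at whether my reads span them.
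5. I'll align the reads to the finished contigs to check coverage and the joins of each circle. I'll also make sure no small plasmid has been assembled as two tandem copies, and examine any reads left over.
6. I'll confirm the species, run the usual completeness and contamination checks, and annotate plasmid replication genes.

Then I can send the team the sequences, with a table giving each replicon's length and its depth relative to the chromosome.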